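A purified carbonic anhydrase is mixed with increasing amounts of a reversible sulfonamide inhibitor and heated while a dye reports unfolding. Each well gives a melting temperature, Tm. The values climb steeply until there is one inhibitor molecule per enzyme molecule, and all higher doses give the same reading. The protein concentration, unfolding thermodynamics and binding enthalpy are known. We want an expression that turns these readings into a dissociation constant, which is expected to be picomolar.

Begin with what a well contains at Tm. Half the total protein, Pt, is unfolded. If Ku is the unfolding constant, free native protein is Pt/(2Ku), leaving (Pt/2)(1 − 1/Ku) as complex. Mass action makes free ligand Kd(Ku − 1). Adding free and bound ligand gives

Lt = (Ku − 1)[Kd(Tm) + Pt/(2Ku)].

Use molar units and kelvin. With ligand-free melting temperature T₀ and fixed unfolding parameters ΔHu and ΔCp,

Ku = exp(−ΔGu/RTm),

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)].

For large shifts, the balance reduces to Kd(Tm) ≈ (Lt − Pt/2)/Ku. At equilibrium, more ligand must therefore raise Ku, and hence Tm. If Tm stays flat, perhaps because dissociation lags behind heating, the equation inflates Kd instead. The same Tm read at ten equivalents gives about twenty times the Kd it gives at one. Fitting the plateau thus understates affinity, which motivates this procedure.

1. Measure active Pt carefully, since it enters the answer directly, and sample closely from 0.5 to 2 equivalents.
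2. Force the model through T₀ and the first saturated point, leaving later points plotted but unfitted. At that point, Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku).
3. Move to the reporting temperature using the binding enthalpy: Kd(Tr) = Kd(Tm) exp[(ΔHb/R)(1/Tr − 1/Tm)].
4. Repeat where binding is weaker, such as pH 5, with that condition's unfolding parameters.
5. Binding requires deprotonated sulfonamide and zinc-bound water, whose pKa values are pKs and pKz. Multiplying by both fractions gives Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]. Unless the two conditions agree within about twofold, the estimate is unconfirmed.

Step 2 is empirical, with narrow support and an untested kinetic explanation, so check it by calorimetry near pH 10, where binding becomes nanomolar. It does not cover covalent ligands or plateaus starting well above one equivalent.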